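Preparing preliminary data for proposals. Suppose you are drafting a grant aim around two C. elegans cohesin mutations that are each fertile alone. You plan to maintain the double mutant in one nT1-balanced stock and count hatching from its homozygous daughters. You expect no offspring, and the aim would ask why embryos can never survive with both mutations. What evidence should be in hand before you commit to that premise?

1. Attribute any zero to the named nT1 stock. Both mus-81; him-6 and slx-1; him-6 leave no viable progeny from such stocks, perhaps through nT1 itself, yet hatch at about 15–20% from hT2 stocks.
2. Outcross and genotype doubles from balancer-free heterozygotes, or try another balancer. Your cohesin zero could be real, but recounting one stock cannot establish that.
3. Compare about ten whole broods per route, following hatchlings to see whether they breed.
4. Write the aim around complete lethality only if both routes give zero. If the rebuilt line breeds, build the aim on it.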